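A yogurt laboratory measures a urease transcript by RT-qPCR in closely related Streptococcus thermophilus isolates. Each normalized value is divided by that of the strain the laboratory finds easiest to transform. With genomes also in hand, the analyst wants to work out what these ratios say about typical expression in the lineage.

Let unmethylated expression be B, and let a restriction-modification system's methylation multiply it by F. Because restriction destroys incoming DNA, choosing a transformable reference favors noncarriers. Against such a reference, carriers read FB/B = F and noncarriers read 1. At prevalence p, expect n × p of n isolates to read F.

Thus roughly 90% of CC17 group B streptococci, those carrying SagCOH1II, should exceed the noncarrier BM110 in nanR expression despite clonality.

For urease, F may well equal 1. Screen the genomes for intact systems, then estimate F by comparing carriers with noncarriers.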